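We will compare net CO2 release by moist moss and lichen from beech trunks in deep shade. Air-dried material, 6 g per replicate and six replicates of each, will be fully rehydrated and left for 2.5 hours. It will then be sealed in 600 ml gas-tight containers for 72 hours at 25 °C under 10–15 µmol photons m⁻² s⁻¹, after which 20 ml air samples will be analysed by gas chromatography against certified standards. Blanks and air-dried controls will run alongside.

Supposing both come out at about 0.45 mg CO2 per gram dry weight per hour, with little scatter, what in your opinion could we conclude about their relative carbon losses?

Once sealed in, the moist tissue respires at a warm 25 °C, with too little light for photosynthesis to replace much of the oxygen it uses. Each container starts with about 120 ml of oxygen, or roughly 5 mmol. The reported rate implies 0.45 × 6 × 72 = 194 mg of CO2, or 4.4 mmol. At about one O2 consumed per CO2 released, nearly 90% of the oxygen would be gone, and essentially all of it if the respiratory quotient were 0.9.

The cells therefore begin in ordinary air, experience steadily falling oxygen, and end up hypoxic, especially inside wet tissue, where they slow down or ferment. They also face CO2 approaching 18%, which could acidify them and alter both respiration and photosynthesis. That adds to the distortion, but the oxygen supply alone is enough to explain the result. A sample releasing 1 mg per gram per hour would reach the ceiling in about 35 hours, and one releasing 0.5 in about 70. Both would give nearly the same endpoint, with little scatter. Blanks and dry controls would not reveal this.

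The agreement most likely reflects the oxygen available in identical containers, so it establishes neither equal carbon losses nor which organism loses more. The value of 0.45 is best treated as a probable lower bound on the initial rates. The comparison should be repeated using CO2 slopes over minutes to an hour, with less tissue or a flow-through cuvette to keep CO2 near ambient, after checking that the rewetting burst has subsided. Measuring final oxygen in a 72-hour container would confirm the explanation.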